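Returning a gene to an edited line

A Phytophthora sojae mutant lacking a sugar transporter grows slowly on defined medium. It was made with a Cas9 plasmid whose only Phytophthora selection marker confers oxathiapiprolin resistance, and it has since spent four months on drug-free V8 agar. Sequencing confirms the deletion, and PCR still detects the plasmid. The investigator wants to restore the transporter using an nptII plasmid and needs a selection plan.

Transform the mutant and select on 50 μg/ml G418 as usual, including a no-plasmid control. Extra screening is needed when a recipient already carries nptII. A partly silenced copy gives many false positives, so such a line must lose both transcript and resistance before G418 is used again, although the DNA may remain. This mutant received only an oxathiapiprolin marker, so the plasmid detected by PCR contains no nptII to cause that background. Further subculture and nptII RT-PCR would add nothing. If the control stays clean, purify and genotype the colonies.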